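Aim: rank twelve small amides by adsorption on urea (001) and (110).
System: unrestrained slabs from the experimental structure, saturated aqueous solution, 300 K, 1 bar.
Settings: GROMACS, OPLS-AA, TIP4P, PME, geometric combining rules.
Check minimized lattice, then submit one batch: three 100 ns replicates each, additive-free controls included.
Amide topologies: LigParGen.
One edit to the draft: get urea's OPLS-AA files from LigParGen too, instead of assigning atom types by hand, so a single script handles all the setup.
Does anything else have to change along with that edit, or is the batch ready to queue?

LigParGen supplies OPLS-AA bonded and Lennard-Jones terms, but derives charges from a scaled CM1A calculation on the isolated molecule. Its urea is therefore a different model from one built with the dedicated OPLS urea types, despite the shared force field name. That approach is reasonable for the amides, but urea also has to hold together as a crystal in water.

Do the run settings need changing? Geometric combining rules, PME and TIP4P remain compatible, so no. The concern is the balance between lattice cohesion and hydration, which is sensitive to charges. An error of only about 0.4 kcal/mol in dissolution free energy changes solubility roughly twofold. A solution prepared at experimental saturation could then be far from saturated for the model, and the unrestrained slabs could dissolve, grow or disorder within 100 ns. The amides would be ranked on surfaces that were no longer (001) and (110).

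Would the minimized lattice reveal this? It would catch gross distortion, but minimization only finds a nearby energy minimum, without thermal motion or exchange with solution. Replicates would share the fault. The additive-free controls would expose it, but in a single batch they would do so after 72 additive runs, or 7.2 microseconds, had been committed.

Failure is a risk rather than a certainty, and hand-assigned types would not guarantee stability either. Since the informative runs are already planned, changing their order costs only some waiting.

Make the edit, but submit the additive-free controls for both faces first, following the number of crystalline urea molecules over the full 100 ns. If that number levels off and both faces stay ordered, queue the rest unchanged. If it drifts steadily or the lattice rearranges, switch to the dedicated urea parameters, stored as one fixed file that the script reads, and release the amide runs only once those slabs pass the same test.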